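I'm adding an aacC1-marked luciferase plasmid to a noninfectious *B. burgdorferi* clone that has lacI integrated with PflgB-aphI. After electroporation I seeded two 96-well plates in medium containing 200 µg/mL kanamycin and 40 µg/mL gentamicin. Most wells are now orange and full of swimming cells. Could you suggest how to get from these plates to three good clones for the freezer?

Calling those wells transformants could leave you freezing the parent. Its aphI cassette can lift the gentamicin concentration needed to stop growth from about 20 to about 80 µg/mL, so surviving 40 proves little.

Titrate gentamicin in twofold steps on your lacI clone, since the threshold may differ by strain. Then passage candidates beside that parent in 200 µg/mL kanamycin plus at least 80 µg/mL gentamicin, going higher if the parent grows. Clone the survivors and confirm the plasmid by PCR. Next time, establish the dose before electroporating.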